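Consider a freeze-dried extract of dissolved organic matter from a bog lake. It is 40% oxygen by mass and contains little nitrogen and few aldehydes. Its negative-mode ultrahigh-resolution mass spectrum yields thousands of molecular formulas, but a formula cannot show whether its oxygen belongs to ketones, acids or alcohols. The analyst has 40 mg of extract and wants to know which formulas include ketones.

Convert the ketones to primary amines by reductive amination, and find the best reagent dose first. A generous excess seems safe, but labeling can peak and then fall. Five times the optimum can roughly halve the nitrogen-containing signal, mimicking an underdose. The cause is unknown and the evidence comes from one river material, so locate your own peak.

1. Calculate millimoles of oxygen as sample milligrams times oxygen mass fraction, divided by 16. Here, 2 mg contains 0.05 mmol.
2. Dissolve 2 mg in 1 mL of anhydrous methanol under argon. Add 10 equivalents of ammonium acetate (0.5 mmol), then 2 of sodium cyanoborohydride (0.1 mmol) after 30 minutes. Omit molecular sieves, which reduce recovery.
3. Alongside this 10/2 dose, run 2/0.4, 50/10 and reagent-free controls, all replicated.
4. Stir for 48 hours at room temperature. For greater conversion, extend to 168 hours, accepting lower carbon recovery and only modestly more ketone-bearing ions.
5. Evaporate and redissolve at pH 2 in a fume hood, because hydrogen cyanide can evolve. Perform solid-phase extraction, measure extracted nitrogen and record negative-mode spectra.
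6. Choose the dose at which extracted nitrogen and the nitrogen-containing share of signal both peak. Confirm that new formulas overwhelmingly contain nitrogen.
7. Search for gains of 1.0316 Da per ketone, for up to three ketones. Nitrogen-15 gives 2.0287 Da and is needed only for NMR confirmation.
8. Accept products whose product-to-precursor intensity ratio exceeds the control ratio times a threshold. Start near 1.5 and raise it until control-versus-control detections are below 1% of treated-versus-control detections.

Report ketone abundance as an approximate lower bound. The reaction is incomplete, so surviving precursor peaks can hold both unreacted ketones and ketone-free isomers. Aldehydes also react, making their scarcity essential for a ketone-specific result.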